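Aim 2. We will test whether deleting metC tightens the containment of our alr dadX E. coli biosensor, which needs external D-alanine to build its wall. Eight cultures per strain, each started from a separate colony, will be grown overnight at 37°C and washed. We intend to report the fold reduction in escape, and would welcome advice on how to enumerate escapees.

Review. One early mutation could inflate a culture's count, but eight independent cultures should expose such a jackpot.

My concern is that escape will be inferred from growth, which takes more than escaping. An indirect score loses every real event that fails to produce the expected consequence. In fission yeast, a nuclease cutting near a dispensable chromosome end looks inactive in a killing assay, because the cells repair the end and live. Here, cells that bypass the requirement with weak walls probably burst on ordinary agar. If these dominate among the deletion strain's escapees, you will overstate the improvement, however tight your replicates.

This is a known problem with LB. Osmoprotective medium can yield about ten times more D-alanine escapees, and the metC benefit need not remain significant on it. Please plate every culture on both LB and brain-heart infusion agar containing a final 100 g/L sucrose and 5 mM magnesium sulfate. Include supplemented viable counts, wait for colony numbers to plateau, and confirm colonies on the medium that yielded them. Report the strain ratio, with its confidence interval, separately for each medium.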